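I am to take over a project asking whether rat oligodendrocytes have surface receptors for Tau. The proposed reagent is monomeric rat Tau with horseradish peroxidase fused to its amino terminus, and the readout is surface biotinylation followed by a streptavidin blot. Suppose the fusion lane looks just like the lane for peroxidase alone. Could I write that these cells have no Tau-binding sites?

I couldn't, because a reagent that has lost its ability to bind would give the same lane. Amino-terminal APEX2 can do that to human Tau monomer on neuroblastoma cells, even with the heparin-binding repeats far away in sequence, whereas carboxy-terminal APEX2 allows dose-dependent binding. The reason isn't established. My enzyme, species and cells differ, so I can only call it a risk here, but peroxidase is bulky too.

I'll make the carboxy-terminal fusion my first choice. Then I need sister cultures given each fusion, untagged rat Tau or free peroxidase at about 200 nM for 30 minutes at 4 °C. I'll wash cold and blot for the retained proteins themselves, with inputs and an untreated culture alongside.

Should untagged Tau bind much better than a fusion, I'll check that fusion's integrity, then move or shrink its tag and retest. Should no Tau bind, I'll need the assay to work on known Tau-binding cells before reporting a negative. I'll look for receptors only with a fusion that binds like untagged Tau and above free peroxidase.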